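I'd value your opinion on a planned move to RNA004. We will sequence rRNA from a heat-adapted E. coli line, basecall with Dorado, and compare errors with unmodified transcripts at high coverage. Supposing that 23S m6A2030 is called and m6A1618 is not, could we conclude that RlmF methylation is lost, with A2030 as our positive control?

You would be letting one target certify the detection of another. That fails whenever sensitivity depends on the individual target as well as its type.

With RNA002 and ELIGOS, your supposed result is the normal wild-type pattern, so you might report a defect in a perfectly active RlmF. There, a missing A2030 call suggests reduced RlmJ methylation, while a missing A1618 call says nothing. The reason is unknown and labs' results are mixed. For RNA004, I can only suspect similar unevenness.

The positive control for A1618 must be A1618 itself. Run the parent through the same chemistry, basecaller and analysis, inspecting five nucleotides either side. If it also lacks the call, report the site as undetermined. If it has the call, treat your line as a candidate loss and compare error rates. Use SELECT or oligonucleotide mass spectrometry to settle either case.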